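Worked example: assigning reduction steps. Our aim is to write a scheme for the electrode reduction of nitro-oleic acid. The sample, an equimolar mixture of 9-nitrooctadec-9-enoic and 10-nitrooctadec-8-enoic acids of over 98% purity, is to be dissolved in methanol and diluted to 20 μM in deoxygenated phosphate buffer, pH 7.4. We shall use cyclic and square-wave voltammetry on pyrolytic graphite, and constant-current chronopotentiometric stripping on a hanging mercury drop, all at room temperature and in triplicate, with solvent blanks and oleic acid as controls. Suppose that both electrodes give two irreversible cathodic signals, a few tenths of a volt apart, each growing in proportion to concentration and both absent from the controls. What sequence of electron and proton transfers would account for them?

No single sequence can be assigned, because the two signals may well come from two different compounds.

Positional isomers would reduce almost identically if they shared the same electroactive group, but these do not. In 9-nitrooctadec-9-enoic acid, the nitro group sits on the double bond, forming a conjugated nitroalkene. In 10-nitrooctadec-8-enoic acid, the double bond joins C8 and C9, leaving the nitro group on saturated C10. This unconjugated, allylic nitro group should be harder to reduce, plausibly by a few tenths of a volt.

The less negative signal could thus be the nitroalkene taking four electrons and four protons to give an ene-hydroxylamine, which tautomerizes to the oxime. The more negative could be the allylic isomer's separate reduction, nominally RNO₂ + 4e⁻ + 4H⁺ → RNHOH + H₂O. Parallel reductions and consecutive steps would both scale with concentration and be absent from the controls.

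First confirm the sample's identity, since ordinary 10-nitro-oleic acid is the 9-enoic isomer. Then run each isomer alone. Only if one pure isomer gives both signals should we write a sequential scheme.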